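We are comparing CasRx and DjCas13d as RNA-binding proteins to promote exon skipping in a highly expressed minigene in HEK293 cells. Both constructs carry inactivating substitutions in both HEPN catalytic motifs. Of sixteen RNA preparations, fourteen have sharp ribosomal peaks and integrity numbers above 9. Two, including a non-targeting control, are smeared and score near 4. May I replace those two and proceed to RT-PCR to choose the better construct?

Yes, replace them and proceed. Ribosomal traces mislead when they are used to rank active Cas13d orthologs for collateral cleavage, because an enzyme activated by an abundant target can damage many messages while sparing rRNA. That comparison calls for an untargeted fluorescent reporter. Your proteins have inactivated HEPN motifs, so they bind RNA without cutting it, and your traces have their ordinary meaning as a check on sample quality.

A broad smear with a low score suggests degradation during harvest, extraction or storage, or an unhealthy well. Repeat those two samples alongside matched controls, using fresh RNase-free reagents, and check that the new traces resemble the other fourteen.

Then treat with DNase, reverse-transcribe equal amounts of RNA, and amplify with primers in the flanking exons, keeping the reaction below saturation. Include a control without reverse transcriptase. Calculate skipping as the molar amount of skipped product divided by the sum of skipped and included products. Choose the construct with the larger reproducible increase over its own non-targeting control.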